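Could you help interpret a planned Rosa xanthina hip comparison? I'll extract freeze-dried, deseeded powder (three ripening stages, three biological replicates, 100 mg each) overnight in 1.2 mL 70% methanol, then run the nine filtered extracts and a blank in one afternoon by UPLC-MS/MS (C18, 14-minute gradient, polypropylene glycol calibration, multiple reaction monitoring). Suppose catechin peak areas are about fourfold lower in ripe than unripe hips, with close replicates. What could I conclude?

Your comparison assumes that catechin gives the same response in every extract. Instrument drift could break that assumption if you inject in ripening order, but ten runs take only about three hours. Drift over that time is typically a few percent to perhaps 15%, far short of the 75% loss you would need. Interleaving the stages removes the concern at no cost.

The matrix also changes with ripening, and neither close replicates nor polypropylene glycol, which calibrates the mass axis, would reveal consistent ion suppression. However, the bulk sugars and organic acids elute well before catechin on C18, so some unequal suppression is plausible, but a fourfold difference is unlikely. Spiking catechin into ripe and unripe extracts would check this if the exact ratio matters.

Finally, accumulating sugar adds dry matter, which can dilute catechin without any being lost. That would still be a real fall in concentration, though it limits what you can say about the cause.

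You could reasonably conclude that extractable free catechin per gram of dry, deseeded tissue is roughly fourfold lower in ripe hips. The areas won't give absolute concentrations or amounts per hip, or distinguish dilution from reduced synthesis, oxidation or incorporation into proanthocyanidins.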